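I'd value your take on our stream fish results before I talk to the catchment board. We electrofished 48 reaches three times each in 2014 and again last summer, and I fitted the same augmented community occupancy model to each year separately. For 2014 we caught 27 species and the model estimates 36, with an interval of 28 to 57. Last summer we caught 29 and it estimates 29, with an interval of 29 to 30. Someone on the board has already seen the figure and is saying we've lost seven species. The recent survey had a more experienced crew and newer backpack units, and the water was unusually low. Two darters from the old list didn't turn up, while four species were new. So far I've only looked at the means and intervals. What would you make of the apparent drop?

I wouldn't read this as a loss of seven species. The 2014 interval of 28 to 57 includes 29, and the likeliest explanation is better detection. An experienced crew, newer gear and low water leave little room for missed species, whereas poorer detection in 2014 allows a long upper tail that pulls the mean up.

Before the meeting, I'd do the following:

1. Compare detection probabilities between years. Lower values in 2014, with more species caught only once or twice, would support this explanation.
2. Plot both richness posteriors with their medians, then subtract the draws to get an interval for the change.
3. Check convergence in both years. If you used JAGS with a Beta(0.001, 1) inclusion prior, richness can stick when almost nothing was missed, so inspect each chain's trace and vary the starting inclusion indicators before trusting 29 to 30. Refit 2014 with another reasonable prior and more augmented species. If 36 moves much, it largely reflects assumptions.
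4. Examine the darters separately. If they were widespread in 2014, missing them with better sampling is concerning. Either way, resurvey their old reaches at normal flow, since low water shrinks riffles.

The four new species may likewise have been present but missed before.

You could tell the board: "We caught 27 species in 2014 and 29 last summer. The earlier survey was too uncertain to establish whether the total has changed, but two darters need follow-up." I'd also redraw the figure with observed counts beside the intervals.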